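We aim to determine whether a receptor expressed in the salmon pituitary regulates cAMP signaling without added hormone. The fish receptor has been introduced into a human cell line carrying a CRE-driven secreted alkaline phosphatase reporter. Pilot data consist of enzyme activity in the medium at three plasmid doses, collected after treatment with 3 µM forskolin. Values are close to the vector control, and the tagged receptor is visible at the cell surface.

The pilot will be recorded as showing no net change. Phosphatase output combines Gs stimulation with Gi inhibition, so an inactive receptor and one with balanced activities could produce the same values.

The main experiment will cross receptor dose with three forskolin levels: none, submaximal and high. A host-cell calibration will refine the provisional choices of 0, 5 and 50 µM. Our endpoint is phosphatase activity with receptor divided by activity with vector, using the same line, DNA total and treatment.

Pathway assignment will rest chiefly on two comparisons at submaximal forskolin. An upward shift after pertussis toxin will support Gi/o, with a dose-dependent rise above treated vector indicating Gs. In Gαs/olf knockout cells compared with their parent line, lost stimulation will support Gs and new suppression will support Gi. Toxin resistance will leave Gz possible.

These comparisons will count only if constitutive Gs and Gi reference receptors respond appropriately and the knockout retains a measurable forskolin response. Positive assignments will require dissociation BRET confirmation, while a negative assignment will require flat responses throughout. Neither will establish coupling in salmon tissue.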